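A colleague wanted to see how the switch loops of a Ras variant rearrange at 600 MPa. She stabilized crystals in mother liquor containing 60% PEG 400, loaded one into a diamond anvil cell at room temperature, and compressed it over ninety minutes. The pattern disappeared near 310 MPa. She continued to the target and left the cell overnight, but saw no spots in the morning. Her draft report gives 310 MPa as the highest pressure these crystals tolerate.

Her only long wait came after the crystal had stopped diffracting. Ras crystals can undergo a conformational transition in this range, and driving straight through it probably creates a mixture of conformers that destroys long-range order. Her limit therefore describes that ramp and could be too low by half or more.

She should move the overnight wait to about 200 MPa, roughly two-thirds of the failure pressure. After confirming that a new crystal's volume is still shrinking linearly there, she should leave it for 12–16 hours and keep it even if the reflections weaken. She can then verify the pressure and approach 600 MPa, perhaps by 50 MPa every 5–10 minutes, though that rate is a guess. Collection can begin when pressure and cell dimensions stop drifting.

A break in volume against pressure would support a transition. Loop changes should be judged against an ambient structure in 60% PEG 400, which can itself order loops.

The best settings are unknown and may differ for her variant. Another failure calls for a longer wait or different holding pressure before she reports a limit.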